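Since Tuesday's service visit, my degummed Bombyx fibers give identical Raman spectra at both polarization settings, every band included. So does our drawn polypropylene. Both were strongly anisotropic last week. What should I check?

Most likely the polarization at the sample is no longer changing when you switch settings. With polypropylene affected too, you can stop suspecting the silk.

The quickest test is to remove the analyzer, keep one setting, and record the polypropylene before and after physically turning it from 0° to 90°. Compare the 809 and 841 cm⁻¹ bands.

1. If the anisotropy returns, the laser is polarized but the switching has failed. Check whether the half-wave plate is in the beam, actually turns, and is still mapped correctly in the software. It must turn 45° to rotate the polarization 90°, so a 90° turn gives identical spectra. If you normally switch only the analyzer, check that instead.

2. If the spectra still match, look for a scrambler or quarter-wave plate left in the excitation path, or a replaced delivery fiber. At low power, rotate a sheet polarizer above a power meter at the sample. Linear light should almost extinguish.

3. If it extinguishes at the wrong angle, reset the waveplate zero. Settings at +45° and −45° to the fiber are equivalent.

If the beam is linear, you can keep working by rotating the sample. Otherwise, add a clean-up polarizer before the edge filter. Send the engineer your before and after polypropylene spectra, and reproduce last week's ratio before accepting the repair.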